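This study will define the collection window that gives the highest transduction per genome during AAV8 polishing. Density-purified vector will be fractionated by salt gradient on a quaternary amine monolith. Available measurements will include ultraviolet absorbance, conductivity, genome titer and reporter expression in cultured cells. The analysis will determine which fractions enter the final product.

Collection boundaries will be assigned from runs with 10 mM MgCl₂ in both mobile phases. This resolves a late peak containing full capsids with externalized VP1 N-termini, which density purification retains. Without magnesium they largely merge with the product, making tail cuts ineffective, and 2 mM remains unvalidated for AAV8. The late peak will be excluded by elution position, regardless of its absorbance ratio. Because support for its lower potency is slight, late, main and unfractionated material will be assayed at several identical genome doses. Only a modest improvement is anticipated.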